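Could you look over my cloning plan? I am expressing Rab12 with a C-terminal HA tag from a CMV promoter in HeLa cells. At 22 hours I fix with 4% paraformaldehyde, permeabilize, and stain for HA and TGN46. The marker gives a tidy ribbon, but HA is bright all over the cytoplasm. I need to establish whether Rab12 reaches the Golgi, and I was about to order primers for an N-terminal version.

Recloning is the usual response, but it leaves the haze in place. With either tag position, surplus cytosolic Rab12 gets crosslinked by the fixative and masks the Golgi pool. Use your current plasmid and let the cytosol out before fixing.

1. Rinse live cells twice in cold acetate buffer (110 mM potassium acetate, 2 mM magnesium acetate, 20 mM HEPES, pH 7.2).
2. Add 40 µg/mL digitonin in that buffer and leave on ice for 5 minutes.
3. Rinse once, soak for 5 minutes in 5× buffer, and rinse again in 1×.
4. Now fix and stain as before.

Look for HA following an intact TGN46 ribbon. The evidence is qualitative and not every lab gets the same outcome, so test it beside a directly fixed coverslip. Untransfected cells should lack HA signal, and soluble GFP should drain from the cytoplasm. If HA vanishes entirely, try the soak at 1×.

For future constructs, an N-terminal tag is safer because Rabs are prenylated at the C-terminus. Golgi staining alone will not prove that yours is modified normally.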